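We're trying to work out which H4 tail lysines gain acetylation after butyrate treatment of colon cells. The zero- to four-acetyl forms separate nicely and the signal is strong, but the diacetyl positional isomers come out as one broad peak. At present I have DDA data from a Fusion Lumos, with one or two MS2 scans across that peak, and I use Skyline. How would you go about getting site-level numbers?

I'd reinject with targeted PRM and quantify from fragment ratios. The isomers elute slightly differently within that peak, so one or two DDA scans give a biased snapshot.

Target the doubly charged mono-, di- and triacetyl H4 4-17 precursors. Start with a 1.6 m/z window, 30,000 resolution and HCD around 27 to 30, aiming for at least 12 scans across each peak. Enter all isomers in Skyline, integrate the whole peak with identical boundaries, and export fragment areas.

Assuming your lysines are propionylated, calculate the area-weighted mean number of acetyls on each fragment. The y5 ion gives K16, y7 through y9 give K12 plus K16, and y10 through y12 add K8. Subtraction gives each site, with K5 as the remainder, which you can check against b3 or b4. Multiply by each acetyl state's share of the MS1 family and sum, including the tetraacetyl form, for overall site occupancy. Compare at least three biological replicates per condition.

This gives site totals, but not all six diacetyl combinations. MS2 resolves K5/K8 and K12/K16, while the other four need MS3, which your Lumos can do if the pairings matter. For small differences, check fragmentation bias with known mixtures of synthetic isomers. Butyrate can push much of H4 into the tetraacetyl form, so include an early time point to see site preference.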